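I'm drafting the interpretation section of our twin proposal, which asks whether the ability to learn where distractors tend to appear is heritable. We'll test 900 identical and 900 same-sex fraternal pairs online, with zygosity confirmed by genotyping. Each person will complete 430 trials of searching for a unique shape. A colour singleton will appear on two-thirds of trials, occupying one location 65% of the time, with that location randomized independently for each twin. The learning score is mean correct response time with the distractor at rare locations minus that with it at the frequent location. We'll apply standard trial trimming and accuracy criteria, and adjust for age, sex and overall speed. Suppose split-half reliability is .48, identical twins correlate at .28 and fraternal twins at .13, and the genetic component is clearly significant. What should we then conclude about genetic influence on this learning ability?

Your correlations suggest that about 28 to 30% of the variance in the score is genetic, with little sign of shared environment. The modest reliability doesn't undermine that, since independent noise weakens twin correlations. Genotyping deals with mistaken zygosity, and independent locations make a shared preference for one part of the screen an unlikely explanation.

The difficulty is what the score contains. The benefit at the frequent location depends both on how well someone learns to suppress it and on how much the singleton distracts them to begin with. Imagine two people who each learn to halve the interference. If one starts with a cost of 120 milliseconds and the other with 40, their scores will be 60 and 20 despite identical proportional learning. Heritable distractibility could therefore produce your pattern by itself. Adjusting for overall speed is unlikely to remove it, because equally fast people can differ considerably in capture.

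The two averages also contain different kinds of trials. About 43% of frequent-location distractors will directly follow a distractor in the same place, against roughly 3% of rare ones if you use eight positions. Any brief benefit from having just ignored that spot is thus counted as learning, and it could be heritable too. Trimming and dropping errors may remove some of the strongest capture trials, but I expect that to matter less if accuracy is high.

Correcting for reliability would raise the estimate to around 60% without separating any of these contributions. I am confident that the ambiguity is real, though these numbers cannot tell us how large each contribution is.

I would write that the response time advantage at the frequent distractor location is modestly heritable, and that this alone does not establish genetic influence on learning ability. To support the stronger claim, add an initial block with evenly distributed distractors, long enough to measure capture reliably, and test whether genetic variance in the score remains beyond that shared with capture. For that analysis, also exclude immediate location repeats.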